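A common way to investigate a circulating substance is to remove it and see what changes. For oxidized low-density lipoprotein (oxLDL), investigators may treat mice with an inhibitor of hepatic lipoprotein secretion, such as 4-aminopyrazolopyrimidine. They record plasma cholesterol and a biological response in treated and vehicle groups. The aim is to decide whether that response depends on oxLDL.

The design works only if oxLDL actually declines, which cholesterol cannot show. With all terms expressed as fractions of vehicle values:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

In wild-type mice, losing half the LDL can be offset by a near doubling of oxidation in the remainder. An unchanged response may therefore simply reflect unchanged exposure.

Judge depletion per volume of plasma. Collect into EDTA and antioxidants, then assay equal volumes for apolipoprotein B and for oxidized phospholipids with the E06 antibody, including native and oxidized standards. Success means that E06 signal per mL falls by more than analytical and between-animal variation. To cross-check, isolate LDL by gel filtration, measure lipid hydroperoxides at equal protein concentrations, and apply the formula.

Where the total persists, oxidation must also be targeted. Mice lacking the oxidase Nox2 offer one route, provided they have their own vehicle controls.

The offset is unexplained and rests on limited evidence from brief dosing in C57BL/6 mice. Measure both factors anew for longer courses, hyperlipidemic strains or drugs that speed clearance.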